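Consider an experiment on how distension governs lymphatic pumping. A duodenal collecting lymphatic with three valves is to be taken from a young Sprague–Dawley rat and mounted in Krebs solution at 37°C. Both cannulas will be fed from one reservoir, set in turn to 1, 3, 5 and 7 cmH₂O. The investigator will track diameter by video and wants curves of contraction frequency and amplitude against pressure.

A hasty appraisal would wrongly reject this vessel as too long. Rat mesenteric segments with three or four valves do seldom slow down under imposed gradients of up to 4 cmH₂O, which is why flow studies are best done on two-valve segments.

Here, however, a single reservoir keeps inlet and outlet pressures equal. No flow is imposed, so a weak response to it cannot affect the question. Neither trimming nor an arginine supplement is needed. Keep the three-valve segment, let its rhythm settle at each pressure, and plot the curves as usual.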